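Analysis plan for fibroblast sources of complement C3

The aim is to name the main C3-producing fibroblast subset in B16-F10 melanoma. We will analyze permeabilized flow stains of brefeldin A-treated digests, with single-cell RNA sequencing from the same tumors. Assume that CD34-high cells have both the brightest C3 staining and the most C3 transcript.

A bright stain is insufficient when it may mainly represent surface protein and nothing else supports production. CXCL12 on CD34-low αSMA-low fibroblasts from this tumor is such a mostly external signal.

For C3, transcript independently points to the same subset as protein. The assignment therefore holds wherever on the cell the stained protein lies, and it requires no additional staining. We will calculate background-corrected median intensity by subset for each mouse, display it beside transcript abundance, and name CD34-high cells as the main fibroblast source of C3.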